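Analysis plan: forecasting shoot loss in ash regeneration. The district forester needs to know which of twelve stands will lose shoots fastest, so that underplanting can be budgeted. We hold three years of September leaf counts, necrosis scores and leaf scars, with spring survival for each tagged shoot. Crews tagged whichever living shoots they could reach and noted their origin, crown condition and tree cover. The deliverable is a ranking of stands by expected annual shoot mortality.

Ranking stands on pooled mortality would be standard, but it could send the planting money to the wrong places. Where crowns are mostly dead, reachable shoots are often vigorous collar sprouts, which can show little necrosis and seldom die by spring. If they make up half a stand's sample and all survive, its apparent mortality is halved.

We will therefore build the ranking in five steps.

1. Flag shoots with more than 20 leaves. Because support for this cutoff is limited, plot necrosis and death against leaf count and origin within stands and years.
2. Code deaths from girdling below the annual growth as missing.
3. For unflagged shoots, fit binomial logit models with tree and stand-by-year random effects. Predict necrosis from crown status and cover, then mortality from both plus necrosis probability and defoliation.
4. Rank stands on predicted ordinary-shoot mortality, marking those with few ordinary shoots as uncertain.
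5. Report flagged shoots separately, refit with them included and list the stands that change rank.

Healthy sprouts alone will not justify postponing underplanting.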